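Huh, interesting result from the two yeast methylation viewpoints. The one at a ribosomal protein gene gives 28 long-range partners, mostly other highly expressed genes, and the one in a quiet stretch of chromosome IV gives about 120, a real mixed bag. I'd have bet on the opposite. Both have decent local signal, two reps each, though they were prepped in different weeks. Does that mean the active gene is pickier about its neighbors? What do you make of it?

I wouldn't call it pickier yet. My first bet is viewpoint placement. Highly expressed yeast genes often attach to nuclear pores, and a viewpoint within about 3 kb of an attachment site can detect several-fold fewer distant partners despite good local signal, probably because it moves less. Check each viewpoint's distance to the nearest Mlp1 binding peak on either side. If only the ribosomal one is that close, move it to roughly 7 to 9 kb and see whether its list grows.

Background or statistical power could also differ, since viewpoint and prep week are confounded. With two replicates, a modest change in noise can move dozens of sites across the cutoff, and local signal can look decent in both because it saturates.

The biology could also be real. An active gene may share a few consistent partners while a quiet region samples many, and a viewpoint's distance from its centromere shapes what it meets. However, highly expressed genes are also especially accessible to methyltransferases, so those 28 need to stand out against an untargeted enzyme control.

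Before recloning, I'd downsample to equal depth, call each against its own batch's control if you have one, and plot replicate against replicate. Then compare effect sizes and the top 28 from each list. If the extra chromosome IV hits hug the threshold or depend on one replicate, they may be noise. If they're equally enriched in the ribosomal gene data but miss significance, it's power or shared background. If they're strong, specific and at similar distances from their centromeres as the viewpoint, think chromosome geometry.

Should the difference survive, prep both strains and the control together in triplicate. You'd still want a couple more active and quiet viewpoints, matched for distance to Mlp1 peaks, before attributing it to transcription.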